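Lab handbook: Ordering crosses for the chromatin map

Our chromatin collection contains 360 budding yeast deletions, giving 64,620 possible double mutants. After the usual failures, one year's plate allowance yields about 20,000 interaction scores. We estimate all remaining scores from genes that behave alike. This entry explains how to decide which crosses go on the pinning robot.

1. Calculate usable coverage, f, because it decides the design. Scatter pairs randomly at 60% or more, and prefer a reference panel at 50% or less. The interval between is unsettled. Ours is 31%.
2. Set aside 1,000 scores for random pairs outside the panel, since panel pairs may misrepresent accuracy there.
3. Find the largest m for which m(360 − m) + m(m − 1)/2 fits the remaining 19,000. This gives 57.
4. Draw 57 genes randomly and cross each with every other gene, including fellow members. This step matters most. All genes now share about 57 partners, whereas scattering provides only 360f², about 34, which probably makes neighbor selection noisier.
5. Rank neighbors by Euclidean distance, adjusted for shared-partner count so that gaps do not distort it.
6. Predict each pair by linear regression, which beats averaging. Use each gene's scores with the other's five nearest measured neighbors, plus 25 scores between those neighborhoods.
7. Correlate predictions with the reserved scores, keeping those out of distances and features. Experience with panels is mixed, so this check is required.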